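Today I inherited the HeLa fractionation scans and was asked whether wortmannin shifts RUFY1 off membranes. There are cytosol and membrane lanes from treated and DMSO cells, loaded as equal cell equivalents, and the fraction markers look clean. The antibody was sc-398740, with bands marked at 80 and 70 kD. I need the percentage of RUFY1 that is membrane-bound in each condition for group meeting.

With sc-398740, the 70 kD band in HeLa is non-specific: it has the short isoform's size but remains after RUFY1 knockdown. If I added it, I would blend another protein's distribution into my answer.

I'll therefore take background-subtracted signals at 80 kD only, keeping every box off the lower band, and calculate 100 × membrane / (membrane + cytosol). My slide will say "long-isoform RUFY1". The evidence behind this is narrow, so I'll also deplete all isoforms and see whether just the upper band weakens with our vial.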